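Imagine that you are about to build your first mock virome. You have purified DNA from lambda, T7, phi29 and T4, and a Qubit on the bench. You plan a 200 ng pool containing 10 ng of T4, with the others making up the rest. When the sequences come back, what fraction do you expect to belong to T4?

You probably said five percent, or less if you remembered its glucosylated, hydroxymethylated cytosines. With single-stranded ligation, expect roughly ten to eighteen percent. The other three keep their proportions relative to one another. Use multiple displacement amplification instead, and T4 almost disappears.

Before you blame a library for those extra reads, RNase-treat and clean your T4 and lambda, and measure both by NanoDrop and Qubit. For T4, NanoDrop reads about threefold higher. Qubit under-reading is the likely, though unproven, source of the surplus. So choose single-stranded ligation, and budget for extra T4.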